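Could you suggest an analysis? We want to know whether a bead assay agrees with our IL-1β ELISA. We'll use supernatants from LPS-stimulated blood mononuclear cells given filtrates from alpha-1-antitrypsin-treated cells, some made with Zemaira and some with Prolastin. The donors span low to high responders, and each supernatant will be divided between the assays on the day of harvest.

Freeze-thaw losses would be most people's concern, but your samples will be fresh. What catches my eye is the use of two products, since unlisted differences in a preparation can masquerade as findings. Traces of protease in purified clotting factor X, for instance, can create false binding differences between viral vectors.

Your products may well differ. Filtrate suppression probably depends on free Cys232 thiol, abundant in reductant-treated Zemaira and scarce in Prolastin, and the ranking is opposite for ATP-triggered release. Anyone transferring an effect size would need to measure thiols.

You, however, are comparing two readings of one supernatant. Whatever a product does to secretion, both assays receive the same IL-1β. Use all the samples, plot each pair's log ratio against its mean log concentration, and report the bias and limits of agreement.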